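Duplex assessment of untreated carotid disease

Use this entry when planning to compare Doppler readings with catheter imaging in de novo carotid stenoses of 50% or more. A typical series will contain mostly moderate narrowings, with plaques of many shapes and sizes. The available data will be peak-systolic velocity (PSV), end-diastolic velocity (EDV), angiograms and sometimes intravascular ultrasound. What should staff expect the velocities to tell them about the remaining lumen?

Expect a faster jet to suggest a tighter lumen. Longer lesions can also read slightly faster, more clearly from a tentative cutoff of about 7 mm, so velocity alone may overgrade them. Area remains the stronger correlate, and length itself may not be the cause. The association is known from one scanner, and results differ between labs.

1. Record length and grade by validated criteria, confirming borderline cases with other imaging. An unvalidated downgrade could withhold needed treatment.

2. Keep heavily calcified lesions and those with contralateral stenosis of at least 50% separate, because the association cannot be assumed there.

3. Measure total length L in mm, in diastole, on the angiographic view where it is longest. This tracks velocity slightly better than just the portion narrowed by 50% or more.

4. Take minimal area A in mm² from intravascular ultrasound or densitometry. Treating the lumen as a circle of the angiographic diameter can nearly halve it.

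5. Fit velocities in m/s against L/A. Start from PSV = 0.31 × L/A + 2.02 and EDV = 0.12 × L/A + 0.63, then refit, because the coefficients may not transfer. The ratio fits better than area alone, possibly only because it contains 1/A, and it has not been shown to improve grading.

6. Regress log PSV on log A and log L to see whether length adds information here. Allow for 200–300 lesions. Require a clearly positive length coefficient and better grading than velocity alone in held-out patients.

7. Verify duplex lengths against angiography, since routine use would depend on them.

8. If these checks pass, first try A = slope × L/(velocity − intercept), using local values. Avoid velocities near or below the intercept, where the answer is unstable or meaningless. For the starting formulas, those limits are 2.02 for PSV and 0.63 for EDV.

Discard the formulas if the effect is absent or reversed, and simply record length if it is uncertain. Adopt a correction only after local validation, and only as a supplement.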